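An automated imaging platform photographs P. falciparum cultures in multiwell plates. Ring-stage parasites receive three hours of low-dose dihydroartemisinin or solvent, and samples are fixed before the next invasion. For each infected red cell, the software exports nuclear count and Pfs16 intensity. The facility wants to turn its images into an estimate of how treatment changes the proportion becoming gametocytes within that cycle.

Start with what produces a bright cell. Let c be the fraction that converts, and f the fraction of the remainder that stains anyway. Assuming all converters stain, the positive fraction is

M = c + (1 − c)f.

One measurement cannot determine two unknowns. Dihydroartemisinin can raise M without a detectable rise in gametocytes, possibly by activating genes without further development. Solvent wells cannot reveal a drug-dependent f. Nor does selecting single nuclei reliably remove it, because stalled asexual cells may pass that filter. The estimate therefore needs a feature that requires development, such as shape.

1. Fix the starting population. Following washout on day 0, add N-acetylglucosamine so that asexual multiplication stops.
2. Measure that population. On day 1, before schizont rupture, obtain parasitaemia P separately for treated and solvent wells.
3. Let converters become recognisable. On day 4, roughly 96 hours after invasion, image Giemsa smears and obtain G, the gametocytaemia, in the same units as P. Include unmistakable D-shaped or elongated cells and reject ambiguous round objects.
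4. Solve for conversion. If a fraction s of converters survives and develops on time, G = Pcs. Thus 100 × G/P estimates percentage conversion when s is near one, and f has dropped out. Show G too, since reduced P can raise the quotient.
5. Examine s. Use doses that most parasites survive in a parallel unblocked culture, and smear both arms later to look for delay. An early gexp02 reporter, if available, helps expose conversion followed by death.
6. Obtain M from the same cultures at about 48 hours, using an aliquot held with ML10 so that egress does not alter the denominator.
7. Compare treated-to-solvent ratios for M and G/P. An increase in M alone establishes only greater marker positivity.

Evidence for the mismatch is slight and its cause is unsettled, so step 7 is your local check. This reasoning concerns the cycle in which rings were treated. Pfs16 remains a reasonable readout in the following cycle.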